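In 10x Flex single-cell data from fixed human cultures, probes for the same gene can give very unequal counts. One probe can supply nearly all the signal, even for an abundant gene. The default gene matrix sums the probes and hides this. If you assume they contribute equally, you can misjudge which genes are more abundant, or mistake one probe's signal for the agreement of three.

The likely explanation is that probes differ in efficiency, but this is untested. Weak probes might instead cover little-used isoforms, or strong ones might also bind related transcripts, so dropping probes could discard real signal or keep the wrong one.

Check well-detected key genes in the raw probe-by-barcode matrix. Pool each probe's counts by cell type and sample, including cells that should lack the gene. Compare the probes' totals, then their normalized fold changes between conditions. If fold changes agree, keep the default sums. Validate with another assay if they disagree beyond replicate scatter, weak probes are too sparse to judge, or signal in negative cells clearly exceeds ambient background. This check reveals imbalance but does not settle its cause.

Filtering and averaging is a workable alternative, though not shown to be more accurate than summing. First, calculate each probe's mean raw count across all cells, including zeros. Next, drop probes below 20% of the highest probe mean for their gene. Then average the remaining probes for each gene in each cell, and normalize. Finally, repeat your main comparison with default sums, and examine individual probes wherever the conclusions differ. Agreement does not validate a dominant probe, because both methods rely on it.

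Expect to drop about 30% of probes, though counting noise in barely detected genes could account for some. Retained probes can differ between sequencing runs, so compare the lists. If they differ, one shared list is the first thing to try. Averaging gives fractional values, so keep sums for models that require integer counts.

The imbalance occurs with the Human Transcriptome Probe Set v1.1.0 in pancreatic organoid cultures and co-cultures. It is not established how often it is extreme, whether it extends to other tissues or probe sets, or whether it changes biological conclusions. Poly(A)-capture assays have no gene-specific probes, so standard counts apply there.

If you are comparing one gene across conditions and its probes show the same fold change, keep the default sums, because a constant factor cancels. If your conclusion depends on comparing different genes, confirm it with another assay, since neither balanced probes nor filtering guarantees equal detection between genes.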